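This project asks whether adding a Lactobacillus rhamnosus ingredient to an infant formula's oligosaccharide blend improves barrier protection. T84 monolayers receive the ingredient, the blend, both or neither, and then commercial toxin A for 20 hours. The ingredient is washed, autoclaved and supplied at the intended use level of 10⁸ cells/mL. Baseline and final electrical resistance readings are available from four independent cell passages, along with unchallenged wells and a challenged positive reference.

**Dose considerations.** With live lactobacilli, an overnight comparison at this density could miss a joint benefit. Large inocula reach similar final numbers with or without oligosaccharides and can worsen toxin damage, which calls for a tenfold titration around 10⁵ cfu/mL. This ingredient is autoclaved, so it cannot multiply or ferment the blend. The question also concerns a specified use level. We will analyze the 10⁸ cells/mL data as collected.

**Outcome.** For each insert, we will subtract blank resistance and calculate R as the final value divided by baseline. Percent protection will be 100 × (R_test − R_toxin)/(R_reference − R_toxin). Unchallenged wells will verify that the monolayers remained stable.

**Comparisons.** Replicate wells will be averaged within each passage. The primary contrast will be the combination minus the blend alone, paired by passage and reported with a 95% confidence interval. A secondary contrast will subtract both separate effects from the combined effect.

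**Interpretation.** An interval excluding any useful gain will be read as no useful benefit at this level. Conclusions will apply only to the autoclaved ingredient.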